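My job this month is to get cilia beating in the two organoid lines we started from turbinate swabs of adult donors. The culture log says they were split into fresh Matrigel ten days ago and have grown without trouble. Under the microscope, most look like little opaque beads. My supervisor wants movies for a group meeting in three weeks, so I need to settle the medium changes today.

Those beads are solid, so inward-facing cilia would probably have nowhere to go. Immediate differentiation suits hollow lung organoids, but mine need lumens first.

I will withdraw all growth factors and inhibitors for four days, using Advanced DMEM/F-12 with just 1% each of GlutaMAX, HEPES and penicillin/streptomycin stocks, replaced halfway. After checking that cavities have grown, I will feed complete PneumaCult-ALI with 10 µM DAPT every second day. Beating should follow in 6–10 days.

Other groups' results vary, so I will also switch sister wells immediately and compare overall beating fractions.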